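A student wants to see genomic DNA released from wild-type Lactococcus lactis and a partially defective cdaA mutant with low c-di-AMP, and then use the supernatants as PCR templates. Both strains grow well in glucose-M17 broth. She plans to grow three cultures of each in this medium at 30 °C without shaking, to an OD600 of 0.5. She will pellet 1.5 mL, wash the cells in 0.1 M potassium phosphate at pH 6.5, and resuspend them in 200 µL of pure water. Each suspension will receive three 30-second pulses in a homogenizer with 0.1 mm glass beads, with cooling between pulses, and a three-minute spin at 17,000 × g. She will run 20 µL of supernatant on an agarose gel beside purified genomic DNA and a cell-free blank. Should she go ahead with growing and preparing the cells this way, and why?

Low c-di-AMP makes the mutant's handling worth a moment's thought. This messenger restrains the uptake of potassium and compatible solutes, so cells with too little tend to have high internal pressure and can lyse more readily. A severe defect can prevent growth in rich medium, but we are told that both strains grow well in glucose-M17, which settles that concern. Static growth at 30 °C is normal for this organism.

Could she lose the DNA before collecting it? Anything released into the broth or wash is discarded. However, the cultures are harvested in exponential growth, and 0.1 M potassium phosphate gives appreciable osmotic support, so most cells should remain intact. The large osmotic drop comes with pure water. The mutant may well leak or burst at that point, but she keeps this liquid and is about to break the cells in it anyway.

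Now consider what the gel will show. The stain binds DNA however it escaped, and the beads should open both strains, so band brightness cannot tell her which is more fragile. That would matter if she were measuring spontaneous lysis, but she only wants visible DNA and a template. RNA will also stain, although it should mostly run well below the genomic DNA standard. Beating may shear the chromosome into a smear, with fragments still long enough for ordinary PCR.

There should also be enough to see. Her pellet will hold several hundred million cells, each with a few femtograms of DNA, giving roughly a microgram or more. Loading a tenth should put tens of nanograms in the lane even with incomplete breakage. The spin removes beads and debris while leaving sheared DNA in solution, and cooling limits degradation. Washing removes broth components that might inhibit PCR, and the remaining phosphate is diluted first in water and again in the reaction.

She should go ahead as planned. It is very likely that both strains will give visible genomic DNA and usable PCR templates.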